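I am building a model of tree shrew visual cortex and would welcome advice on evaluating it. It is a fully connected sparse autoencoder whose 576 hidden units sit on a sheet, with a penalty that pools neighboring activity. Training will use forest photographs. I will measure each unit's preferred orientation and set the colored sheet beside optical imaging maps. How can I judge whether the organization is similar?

Judge it by where the units look in the image. In a related model, standard topographic ICA, convincing domains on the sheet dissolve when units are plotted at their receptive-field centers. The suspected reason is that retinotopy holds only locally, although scatter and thin sampling could be sufficient. The effect isn't established for your autoencoder, so test for it.

Obtain centers and orientations from Gabor fits, keeping those with normalized mean absolute error of 12.5% or less. Make an unsmoothed scatterplot of the centers, with hue cycling once over 180°. Measure how closely neighboring points agree in orientation, then repeatedly permute the orientations for a baseline. Do likewise for an artificial map with the same unit density and domain size and scatter resembling tree shrew V1.

Survival of real V1 domains under this plot is expected but unproven, so don't discard the network for scrambling alone. Give no verdict unless the artificial map clearly exceeds its baseline. If it does, treat your sheet as cortex only if its visual-space clustering is comparable.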